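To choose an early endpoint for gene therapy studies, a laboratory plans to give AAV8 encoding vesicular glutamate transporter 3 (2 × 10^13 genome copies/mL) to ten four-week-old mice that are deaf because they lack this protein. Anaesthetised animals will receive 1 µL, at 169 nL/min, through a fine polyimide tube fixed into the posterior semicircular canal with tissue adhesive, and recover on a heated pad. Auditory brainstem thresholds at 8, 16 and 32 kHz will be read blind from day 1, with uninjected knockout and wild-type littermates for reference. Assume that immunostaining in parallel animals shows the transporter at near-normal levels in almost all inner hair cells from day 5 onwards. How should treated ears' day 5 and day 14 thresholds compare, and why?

Thresholds should be about the same on both days, far better than in untreated knockouts and near wild-type values. These mice are deaf because their inner hair cells cannot load glutamate into synaptic vesicles. Transduction, cochlear amplification and enough afferent connections remain at four weeks, so once the transporter is present, vesicles fill quickly and transmission resumes. With almost all inner hair cells expressing near-normal amounts by day 5, further expression has little to add.

Could injection damage make day 5 look misleadingly poor? That would require a substantial threshold shift lasting five days and then resolving. Although 1 µL is appreciable relative to mouse perilymph volume, it enters over about six minutes, through a canal that leaves the cochlea and middle ear unopened. This route generally spares hearing, and AAV8 is usually well tolerated. The staining also shows that inner hair cells survive, and any permanent surgical loss would affect both dates alike.

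Thresholds should therefore have essentially reached their plateau by day 5, making it a reasonable early endpoint.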